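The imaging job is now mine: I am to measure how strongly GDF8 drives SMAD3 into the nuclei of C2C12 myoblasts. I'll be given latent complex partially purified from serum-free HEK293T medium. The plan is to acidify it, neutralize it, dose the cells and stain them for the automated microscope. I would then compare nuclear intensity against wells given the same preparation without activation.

Would all that nuclear staining reflect GDF8? In HEK293 SMAD3 reporters, acid-treated HEK293T preparations signal even without expressed ligand. I can't assume myoblasts respond alike, but if they do, my comparison will exaggerate GDF8's effect.

I'll therefore image matched, acid-treated empty-vector material too, testing it and my sample with and without 100 nM GASP1. That antagonist blocks GDF8 and spares the reporter background. If any background here is negligible, acid stays. If it could change my answer, I'll try activation by the protease TLL2, which avoids it in the reporters, and keep the same controls.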